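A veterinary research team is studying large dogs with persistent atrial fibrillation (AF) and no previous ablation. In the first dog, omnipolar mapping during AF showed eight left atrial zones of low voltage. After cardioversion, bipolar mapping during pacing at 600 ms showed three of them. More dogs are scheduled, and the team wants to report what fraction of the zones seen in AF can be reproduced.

**1. Were the other five zones artefacts?**

These maps cannot tell us. The team changed the rhythm and also slowed the atrium, and some tissue loses voltage only when activated rapidly. In people, the great majority of such missing zones come back with fast pacing. The five are therefore indeterminate, and three in eight is only a lower bound.

**2. How should the next dogs be mapped?**

Follow the AF map and cardioversion with two complete bipolar maps, before any ablation. Pace at 600 ms first and 250 ms second, because rapid pacing may restart AF. Use one catheter, one set of settings and one pacing site, and sample all maps at similar density.

Keep only beats with 1:1 atrial capture, and pause if blood pressure drops. If a dog cannot sustain 250 ms, record its fastest tolerated interval and analyse it separately.

Pair points within 3 mm along the surface. On every map, mark voltage below 0.5 mV as low and below 0.2 mV as very low. An AF zone is fixed if low at 600 ms, functional if normal there but low at 250 ms, and unconfirmed if normal at both. Report each count, then calculate (fixed + functional) / all AF zones assessed at both rates.

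**3. How can the team check its answer?**

The intervals and cutoffs come from limited human evidence and may need adjusting for dogs. The team should verify that AF voltages agree more closely with the fast map than with the slow one. It should also vary the overlap needed for a match, pace from a second site to test direction dependence, and look for disproportionate conduction slowing at functional sites. Even a zone that passes every check has not been shown to be fibrotic or worth ablating.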